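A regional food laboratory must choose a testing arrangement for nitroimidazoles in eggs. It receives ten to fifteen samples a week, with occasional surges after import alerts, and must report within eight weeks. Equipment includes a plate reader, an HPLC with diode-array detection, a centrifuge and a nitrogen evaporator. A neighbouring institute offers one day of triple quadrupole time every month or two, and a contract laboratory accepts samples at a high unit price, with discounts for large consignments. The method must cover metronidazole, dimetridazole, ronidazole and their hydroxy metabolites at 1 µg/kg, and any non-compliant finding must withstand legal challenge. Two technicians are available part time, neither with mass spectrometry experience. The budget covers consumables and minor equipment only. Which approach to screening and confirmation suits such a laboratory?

I would extract samples in house, screen them in batches on the institute's triple quadrupole, and send suspects to the contract laboratory for accredited confirmation. This covers all the analytes at 1 µg/kg without your technicians having to defend mass spectrometry in court. It depends on securing a monthly slot with an operator, since a two-month gap would break your deadline.

1. Homogenise samples on arrival and freeze portions at -20 °C in the dark, as these residues are light sensitive. A fridge will not do, because metronidazole and its metabolite can fall by more than half in a month there, turning a positive into a negative. Keep sealed portions frozen for confirmation and counter-analysis, with chain-of-custody and temperature records.
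2. In the week before each slot, add deuterated internal standards to 2 to 5 g of egg, extract with about 10 mL of acetonitrile, salt out and centrifuge. Defat with hexane and evaporate at no more than 40 °C, avoiding prolonged drying, which loses dimetridazole.
3. Have the institute run a C18 method in positive electrospray, with two transitions each for the three parents, hydroxymetronidazole and HMMNI, the metabolite shared by dimetridazole and ronidazole. At ten minutes per injection, a month's 40 to 65 samples plus calibrants and controls will need about 12 to 15 hours, so ask to run overnight.
4. Validate with at least 20 different blank eggs and the same eggs spiked at 0.5 µg/kg, showing no more than 5% false compliant results. Check frozen stability for all five analytes over your longest holding time. Allow an extra slot or two for this.
5. Send suspects frozen for confirmation by week five, checking that the contractor's ISO 17025 scope covers these analytes in egg under Regulation (EU) 2021/808 or your equivalent.

Agree a consignment price now for surges and missed slots. If the institute cannot commit, contracting out everything in monthly batches is the safest alternative, budget permitting.

ELISA suits your plate reader and gives faster results, but kits often respond poorly to some of these compounds, so use one only if it passes validation for all five. Diode-array detection is too marginal at this level in egg to justify developing.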